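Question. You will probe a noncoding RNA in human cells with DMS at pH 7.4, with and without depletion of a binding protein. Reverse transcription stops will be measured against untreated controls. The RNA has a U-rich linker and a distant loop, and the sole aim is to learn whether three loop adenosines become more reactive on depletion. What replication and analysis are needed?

Model answer. Material from cells can carry modifications that mimic structural signals. Here, reproducible linker U stops might mark pseudouridines. The evidence across laboratories is mixed, so anyone interpreting those bands should check them by CMCT mapping.

For this ambiguity to mislead, though, the conclusion must rest on a uridine band. This one rests entirely on adenosines, and identifying a linker band as uridine or pseudouridine would not change their measured reactivity.

Proceed normally, without CMCT. Run at least three independent experiments, subtract background, normalise the lanes, and compare each adenosine between conditions, leaving the other bands in the profile. An average rise of 1.5-fold meets the conventional cutoff for increased reactivity, though it does not prove direct protein contact.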